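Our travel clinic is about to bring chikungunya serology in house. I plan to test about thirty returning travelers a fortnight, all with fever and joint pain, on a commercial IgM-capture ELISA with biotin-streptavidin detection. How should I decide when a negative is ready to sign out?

Most laboratories sign out once the kit controls pass, but those can pass while weak detection antibody makes infected patients read negative. One kit's controls need neither antigen nor detection antibody, more likely because they are biotinylated IgM than through some other kind of binding.

Add an independently confirmed chikungunya IgM serum to each batch. Challenge every new lot with several positives, faint through strong, because a kit that catches one can still miss most. If either check fails, sign out no negatives and retest using a different lot or assay.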